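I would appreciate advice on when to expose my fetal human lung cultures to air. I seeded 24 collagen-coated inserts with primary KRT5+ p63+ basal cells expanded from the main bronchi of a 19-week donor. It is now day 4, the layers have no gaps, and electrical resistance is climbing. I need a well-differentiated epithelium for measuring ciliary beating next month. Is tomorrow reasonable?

Yes, lift them tomorrow. Confluence is too early a signal in fetal alveolar cultures grown in small-molecule medium, where HTII-280+ type II cells accumulate after the sheet closes and do so better under liquid. Those cultures benefit from 7–14 days submerged before air exposure. Yours are bronchial basal cells, so there is no alveolar type II population to wait for. The progenitors you need already cover the membrane, and continued submersion tends to hold back ciliation.

Confirm that each layer is intact out to its edge, aspirate the apical liquid, and put your airway differentiation medium in the lower chamber. Replace it every two to three days. Remove any liquid that seeps through during the first few days, and set aside inserts that keep flooding. Once mucus appears, rinse the surface gently with warm buffered saline about weekly.

Allow roughly three to four weeks for good ciliation. Check a spare insert for acetylated tubulin and ZO-1, then record beating at a controlled temperature and a consistent interval after rinsing.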